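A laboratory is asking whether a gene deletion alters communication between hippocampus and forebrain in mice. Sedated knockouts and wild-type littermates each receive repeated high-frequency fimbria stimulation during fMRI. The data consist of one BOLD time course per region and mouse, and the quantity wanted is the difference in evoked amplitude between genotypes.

High-frequency fimbria stimulation can trigger afterdischarges. Suppose late responses average A without them and A + D with them. A group with affected fraction p averages A + pD, so pooling adds (p1 − p2) × D to the genotype difference.

Holding state fixed removes that term. Therefore, blindly classify first hippocampal responses as sustained or brief, then compare genotypes within classes using each mouse's late-plateau average. Report counts and pooled results too, since genotype may change p.

The evidence comes from small rat groups, so first verify two patterns in mice, ideally electrically.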